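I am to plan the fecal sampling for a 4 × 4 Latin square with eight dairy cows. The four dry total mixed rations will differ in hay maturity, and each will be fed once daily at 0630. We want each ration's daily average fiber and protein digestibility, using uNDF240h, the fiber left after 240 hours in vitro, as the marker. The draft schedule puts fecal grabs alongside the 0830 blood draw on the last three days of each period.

My first thought is that each cow serves as her own control. But that only deals with differences among cows. On dry rations fed once each morning, fecal uNDF240h can cycle daily, and 0830 lies in the 0–4 hours after feeding when fiber and protein digestibility can read low. All four means could be underestimated, and I cannot assume the error would be equal across diets. A third square or extra mornings would not remove it.

So I need samples every 2 hours through the last 72 hours of each period, pooled by cow into 24-hour composites. That saves assays, but I still need a night crew. With dry matter concentrations, I will calculate digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)].

If I could manage just one visit, I would choose 1430, about 8 hours after feeding. That hour would be provisional in our cows, and I could not trust diet differences of a few points. Those differences matter here, so I will request the night crew.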